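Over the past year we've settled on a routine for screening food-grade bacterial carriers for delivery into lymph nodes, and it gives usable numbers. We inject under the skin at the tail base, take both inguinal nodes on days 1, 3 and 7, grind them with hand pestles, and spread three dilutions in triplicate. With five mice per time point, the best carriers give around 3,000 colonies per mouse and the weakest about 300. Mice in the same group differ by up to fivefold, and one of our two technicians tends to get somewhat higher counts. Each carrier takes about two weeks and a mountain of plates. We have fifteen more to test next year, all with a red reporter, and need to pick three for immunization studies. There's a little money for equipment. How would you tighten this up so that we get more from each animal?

Keep colony counts for viability, but add microscopy for location. Bacteria lodged in the capsule and attached lymphatics can give hundreds of colonies without entering lymphoid tissue, even after trimming, so counts alone could misrank your carriers. How much this matters needs checking for each.

1. Plate one node and fix the other untrimmed. Cut 10 µm frozen sections at several depths and stain for B220, CD3 and nuclei. Tile whole sections at 40×, counting red bacteria in surrounding tissue, capsule or subcapsular sinus, and B and T zones, against a nonfluorescent control. Sparse carriers may need the whole node sectioned.
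2. Standardize grinding, the likeliest source of the technician difference. Buy a small bead homogenizer and try 500 µL with large ceramic beads for 20 to 30 seconds, checking survival with spiked nodes first.
3. Plate less. Duplicate 100 µL neat plates and one at 1:10 cover your range. Photograph them for counting, using the reporter to confirm identity.
4. Control the dose. Plate every inoculum, normalize to it, and fix the injection site and volume. Practice with dye to confirm drainage to both sides.
5. Screen all fifteen at day 3, several per run with a common reference carrier, then run the full time course on the best five by counts and B or T zone entry. Use day 1 instead if it ranks carriers better.
6. Split each group between technicians, blind the samples, and analyze log counts with run and technician included. Five mice should resolve tenfold differences, but rarely twofold.

For finalists, add flow cytometry of dendritic cell activation and reporter uptake on separate nodes, since delivery alone may not predict immunogenicity.

If animal numbers are the main constraint, pooling barcoded carriers saves more, but requires strain construction and individual confirmation, including imaging, because carriers can affect each other.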